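A cell biologist would naturally assume that a popular line contains an enzyme found in most human cells. But HepG2 has scarcely any messenger RNA for the chromatin enzyme NSD1. When silencing it changes nothing, the biologist may keep adjusting the delivery method, although there is probably almost no target. Any well-known stock can lack a function, and its absence then looks like a fault in the procedure.

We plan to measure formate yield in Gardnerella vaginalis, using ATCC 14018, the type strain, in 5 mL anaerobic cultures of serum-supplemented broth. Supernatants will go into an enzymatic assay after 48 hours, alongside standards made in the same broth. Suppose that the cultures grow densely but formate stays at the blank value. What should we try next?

Match the parts before adjusting anything.

- The type strain, like HepG2, is the stock chosen by convention.
- Pyruvate formate-lyase, which makes formate, is the enzyme taken for granted, as NSD1 is.
- Changing the broth, like improving delivery, helps only if that enzyme is there.

We could therefore lose weeks on media and then wrongly call the species a nonproducer. Dense growth is no reassurance, because producers can grow well with this pathway largely blocked.

The comparison points to the strain, and the strain's genome supplies the detail. ATCC 14018 carries a premature stop codon in the lyase gene, the likely though unproven reason that it secretes no detectable formate. UPII 315-A secretes it, as do other Gardnerella.

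Try that isolate next. Confirm that its genes for the lyase and activating enzyme are unbroken, and assay triplicate 48-hour cultures, subtracting uninoculated broth. If its yield is low, try roughly 10 and 100 mM pyruvate while tracking growth. Finally, add 1 mM sodium hypophosphite to parallel cultures, which should sharply reduce formate if the lyase is its source.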